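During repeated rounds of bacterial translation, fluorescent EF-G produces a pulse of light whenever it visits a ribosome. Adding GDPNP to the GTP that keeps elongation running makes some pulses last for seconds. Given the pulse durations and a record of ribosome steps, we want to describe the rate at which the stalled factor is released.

Most people would first fit one slow lifetime, assuming that analog concentration controls only how many visits stall. To see why that can fail, follow one stalled factor.

Suppose it leaves with analog bound at rate kd, or loses just the analog at rate 1/τ0. Assume the empty pocket refills rapidly. If R is analog:GTP and a is the analog's relative capture efficiency, the odds of analog against GTP are aR to 1. Analog restores the stall, while GTP allows rapid hydrolysis and release. Adding the two exit rates gives

1/τslow = kd + 1/[τ0(1 + aR)].

When kd dominates, the lifetime is intrinsic. When exchange dominates, τslow ≈ τ0(1 + aR). EF-G with GDPNP appears closer to the second case, so expect severalfold lengthening between GTP-rich and analog-rich mixtures. Exchange has been inferred rather than seen, and this expression remains an unvalidated planning model.

The procedure follows from these two limits.

1. Because R distinguishes them, use at least three ratios with total nucleotide unchanged, and include an analog-free control.

2. Estimate the longest lifetime from pilot data with a = 1, allowing a factor of two.

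3. Because bleaching adds another constant exit rate, it mimics kd. Make its lifetime about tenfold longer than the stall, or subtract its measured rate. Record for several minutes.

4. Select visits that produce steps, and measure from step to release.

5. At each ratio separately, maximize the likelihood using p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast). Truncated events contribute f·exp(−t/τslow) + (1−f)exp(−t/τfast). Leave all three parameters free.

6. Read increasing f with constant τslow as consistent with direct departure. Read increases in both as support for exchange, provided the pulses have no gaps suggesting protein replacement.

7. State R beside every lifetime, and continue at the ratio giving the most complete long pulses per movie.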